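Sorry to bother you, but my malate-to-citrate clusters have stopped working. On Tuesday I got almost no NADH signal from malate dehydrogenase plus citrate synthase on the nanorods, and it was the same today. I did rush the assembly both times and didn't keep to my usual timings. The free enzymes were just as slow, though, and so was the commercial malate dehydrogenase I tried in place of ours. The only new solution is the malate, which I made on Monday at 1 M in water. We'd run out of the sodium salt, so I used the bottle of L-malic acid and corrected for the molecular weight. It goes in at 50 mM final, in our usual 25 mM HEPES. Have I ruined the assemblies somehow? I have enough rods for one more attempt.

I doubt you've ruined anything. The malic acid is almost certainly acidifying your assay, since 50 mM of a diacid overwhelms 25 mM HEPES and probably takes it below pH 4. That explains why the free and commercial enzymes failed too, which rushed assembly wouldn't.

Save the rods until you've done the following:

1. Spot some complete reaction mix on pH paper to confirm it.

2. Remake the stock. For 10 mL at 1 M, dissolve 1.34 g L-malic acid in 5 mL water and slowly add about 2 mL of 10 M NaOH on ice. Finish with dilute base, as it overshoots easily, and top up once it reaches your assay pH.

3. Check the pH of the full mix, then test the free enzymes. If they're still slow, replace the acetyl-CoA and then the NAD+. Malate dehydrogenase alone makes little NADH unless citrate synthase removes the oxaloacetate, so judge by the coupled reaction.

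4. Once the usual rate is back, assemble on the remaining rods with your normal timings.

Any leftover clusters that never met the malate may well be fine, so try those first. You might not need your last rods at all.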